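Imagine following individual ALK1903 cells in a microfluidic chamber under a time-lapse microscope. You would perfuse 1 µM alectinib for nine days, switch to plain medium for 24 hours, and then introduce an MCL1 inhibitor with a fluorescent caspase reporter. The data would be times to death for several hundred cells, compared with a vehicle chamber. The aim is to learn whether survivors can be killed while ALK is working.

**Does perfusing plain medium establish that ALK is working?**
No. In these persisters, ALK phosphorylation remains low a day after alectinib is withdrawn and returns by about two weeks.

**What must accompany the movies?**
Lyse parallel vehicle chambers at dosing and measure phosphorylated and total ALK, alongside untreated parental cells and persisters still receiving alectinib.

**How does that determine the conclusion?**
If phosphorylation is near parental, report death without concurrent ALK inhibition. If it is low, measure again when filming ends and report death in inhibitor-free medium with ALK still suppressed at dosing.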